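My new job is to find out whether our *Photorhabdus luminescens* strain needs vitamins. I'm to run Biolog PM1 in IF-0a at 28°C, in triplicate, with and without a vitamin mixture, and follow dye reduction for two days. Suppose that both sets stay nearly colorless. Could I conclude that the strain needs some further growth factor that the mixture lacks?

I would be varying the additions while never varying what they are added to. In any such design, an organism that is being suppressed looks just like one that is missing something. Each failed rescue then invites another supplement, and the base goes untested.

My base is IF-0a, which reportedly inhibits both growth and respiration in this genus, though nobody knows how. Also, my strain may be unable to use inorganic nitrogen, and a vitamin mixture wouldn't fix that. Blank plates could lead me to invent a growth-factor requirement, so I couldn't draw that conclusion.

The fluid has to change before I try extra nutrients. I'll use ammonium-free modified M9 salts at pH 6.8, with 1× Dye Mix A and 0.05% Casamino Acids, a mix that needs no vitamins at 28°C for the tested strains. First I'll compare it with IF-0a, giving both the same cells, dye, Casamino Acids and 20 mM mannose. Less color in IF-0a would implicate the fluid. Then I'll do the vitamin comparison in M9, using vitamin-free Casamino Acids so that trace vitamins in the supplement don't mask a requirement.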